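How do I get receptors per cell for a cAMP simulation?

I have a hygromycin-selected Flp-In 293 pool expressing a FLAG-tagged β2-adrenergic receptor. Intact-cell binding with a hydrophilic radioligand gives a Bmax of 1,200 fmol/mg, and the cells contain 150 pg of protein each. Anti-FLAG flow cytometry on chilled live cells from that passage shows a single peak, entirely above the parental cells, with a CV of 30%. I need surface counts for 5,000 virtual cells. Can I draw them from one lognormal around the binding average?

Best answer: Yes. The time to worry is when an uncloned pool has only a bulk measurement behind it. A shared integration site and hygromycin resistance do not guarantee even expression, and with some receptors the cells range from undetectable to very bright. You would then have to try broad mixtures alongside the narrow case.

Your flow data settle that question. You have one tight positive peak from the same passage, and both the antibody and the radioligand report surface receptor. A single narrow distribution is appropriate.

The mean is M = 0.602 × Bmax × P, with Bmax in fmol/mg and P in pg per cell. That gives 0.602 × 1,200 × 150, or about 108,000 receptors per cell.

For the lognormal, use σ² = ln(1 + 0.30²) = 0.086 and μ = ln(M) − σ²/2 = 11.55. Draw 5,000 normal values with mean 11.55 and standard deviation 0.294, and exponentiate them. Confirm that the counts average about 108,000 with a CV near 30%, then run your cAMP model.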